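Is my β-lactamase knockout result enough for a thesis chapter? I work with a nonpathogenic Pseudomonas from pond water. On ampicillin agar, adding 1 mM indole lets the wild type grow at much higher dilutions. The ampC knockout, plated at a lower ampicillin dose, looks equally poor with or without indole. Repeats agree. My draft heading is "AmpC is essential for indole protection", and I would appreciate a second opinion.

The concentration of indole that protects a bacterium can change when you mutate it. Your knockout could therefore be protected above or below 1 mM, and repeating that one concentration would never reveal it. One unproven explanation is that indole both induces defences and causes stress, with mutations altering the balance. Support for such shifts is qualitative, mostly from P. aeruginosa and ampicillin, so you need curves for your own isolate.

Start by confirming that each strain's ampicillin dose causes a sharp, comparable drop in growth without indole. Then pour two sets of plates per strain, one at that dose and one without antibiotic. Each set should cover 0, 0.1, 0.25, 0.5 and 1 mM indole. Should the knockout remain unprotected, go down to 0.05 mM, go up to 2 mM if it tolerates that, and test ampicillin doses on either side.

Spot your dilution series and give each indole level its own closed container, because indole also protects through the air. Use one reading time, such as 24 hours, as small amounts can be consumed within hours.

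At each indole level, divide the viable count with ampicillin by the count without it, and call this S(i). Protection is log10 S(i) − log10 S(0). A blank spot supplies a detection limit, so do not enter zero. Flag any level where indole alone reduces growth. If survivors are scattered, grow them free of both compounds and challenge them again, since stable resistance can imitate protection.

Now compare the full curves. If the knockout is reproducibly protected at any level, "essential" has to go. A peak that moves suggests AmpC influences the dose needed, while a smaller peak suggests a contribution. Your heading holds, for the range tested, only if the curve is flat at all tolerated levels and putting ampC back restores protection.

Until then, use "Protection was not detected in the ampC knockout at 1 mM indole".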